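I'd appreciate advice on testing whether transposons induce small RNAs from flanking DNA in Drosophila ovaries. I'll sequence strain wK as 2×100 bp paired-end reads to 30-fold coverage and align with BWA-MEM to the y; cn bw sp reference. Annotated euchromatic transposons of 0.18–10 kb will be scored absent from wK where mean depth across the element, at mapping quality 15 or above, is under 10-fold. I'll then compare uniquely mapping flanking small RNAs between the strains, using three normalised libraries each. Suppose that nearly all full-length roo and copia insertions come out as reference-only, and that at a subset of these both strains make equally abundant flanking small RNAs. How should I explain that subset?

I first ask what calling a deletion from read depth relies on. It works for unique sequence, where reads from a segment that is present map back confidently, so low depth means missing DNA. Full-length roo and copia lack that property. They are roughly 9 and 5 kb long, and the reference contains many nearly identical copies of each.

If wK carries one of these insertions, a read from its interior fits many copies equally well. BWA-MEM gives it a mapping quality near zero, and my threshold of 15 discards it. A mate in unique flanking DNA can rescue reads within a few hundred bases of either end, but no further. As a rough estimate, 600 bp covered at 30-fold gives a mean of only 2-fold across roo and 4-fold across copia. I would need about a third of the element to be confidently mappable to reach 10-fold. These elements will therefore be scored absent whether they are there or not.

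Many of the calls will happen to be right, because roo and copia insertions really do differ widely between strains. That makes the overall result look believable, but the test cannot pick out the shared insertions. I also consider whether the flanks could make small RNAs independently, for example within an existing piRNA-producing region. That is possible at some loci, but I would invoke it only after showing that wK has an empty site.

My likeliest explanation is that the subset consists largely of insertions present in both strains and miscalled as absent, so equal flanking small RNAs are fully compatible with transposon induction. I would re-genotype using split reads and pairs spanning each transposon–flank junction, require reads across the empty site to call absence, and confirm the subset by junction and empty-site PCR. I would then compare small RNAs only at verified presence–absence differences.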